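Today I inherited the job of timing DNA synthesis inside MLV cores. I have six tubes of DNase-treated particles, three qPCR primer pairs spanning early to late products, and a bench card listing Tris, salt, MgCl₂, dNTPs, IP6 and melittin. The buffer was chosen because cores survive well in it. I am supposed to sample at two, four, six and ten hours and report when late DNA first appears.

Core survival doesn't tell me whether this buffer supports synthesis. The card lists no ribonucleotides, and without millimolar amounts I could mistake scarce long products for slow kinetics. I'll put 13.4 mM neutralized ATP in the 2x mix, giving 6.7 mM final. CTP would serve too. I won't substitute GTP, UTP or more IP6, since they hold cores together without bringing full activity back. Because this dependence might shift with dNTP or free magnesium levels, I'll first compare ten-hour DNA yields from the original and supplemented recipes, then start the time course.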